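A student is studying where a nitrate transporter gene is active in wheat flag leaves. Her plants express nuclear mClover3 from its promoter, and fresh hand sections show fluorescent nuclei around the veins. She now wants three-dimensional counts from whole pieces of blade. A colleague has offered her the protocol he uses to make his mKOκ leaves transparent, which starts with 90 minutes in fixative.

Match the fixation to the exact protein before clearing anything. For mClover3, begin with a scraped surface and three hours under cycled vacuum.

Question 1. Why might the borrowed protocol mislead her?

Underfixed leaves can turn transparent in ClearSee while losing their fluorescence, so expressing cells get scored as negative. In rice blades, 90 minutes is enough for mKOκ, tdTomato and mTurquoise2, yet mClover3 depends on both scraping and longer fixation. Slow entry of fixative is a possible but unproven explanation. Some proteins remain unsuitable: mNeonGreen survives poorly despite scraping or a night in fixative, and should be imaged live or replaced.

Question 2. What should she do at the bench?

She should scrape the adaxial side two or three times with a sharp razor, keeping it wet, and promptly cut 5 mm pieces into 4% formaldehyde, freshly made from paraformaldehyde, with 0.1% Silwet L-77. The pieces stay under vacuum at room temperature for three hours, whether or not they sink. She releases and restores the vacuum five times to begin with, then once every 15 minutes.

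Two washes in phosphate-buffered saline follow, lasting a minute each. She then agitates the pieces gently at room temperature in ClearSee, which contains 10% xylitol, 15% sodium deoxycholate and 25% urea (all w/v), changing it every one to three days. Young leaves may take four days and older ones up to four weeks.

Question 3. How can she tell whether it works in wheat?

The recipe has only qualitative support from rice, so she needs a pilot. She should image live scraped, newly fixed and cleared portions of one positive leaf at matching depths and settings, confirming that the razor spared her target cells. Wild type processed alongside shows background but cannot show lost signal. If bright shallow nuclei become faint after clearing, she must adjust scraping and fixation before counting.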